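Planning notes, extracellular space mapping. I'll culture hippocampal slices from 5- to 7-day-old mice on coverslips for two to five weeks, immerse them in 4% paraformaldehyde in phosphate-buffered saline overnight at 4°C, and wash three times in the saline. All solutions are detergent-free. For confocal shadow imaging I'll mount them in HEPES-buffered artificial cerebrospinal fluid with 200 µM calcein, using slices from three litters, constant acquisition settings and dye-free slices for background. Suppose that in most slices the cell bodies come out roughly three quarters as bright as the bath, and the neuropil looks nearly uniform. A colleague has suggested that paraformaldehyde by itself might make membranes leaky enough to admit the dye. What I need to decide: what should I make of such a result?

If I imagine ending up with a wrong map while every control looks fine, the step I come back to is fixation. Shadow imaging requires membranes to exclude calcein. Dye-free slices measure autofluorescence, constant settings make images comparable, and three litters show reproducibility, but none tests exclusion, and every slice has been fixed the same way.

Leaving out detergent doesn't protect me. Paraformaldehyde crosslinks proteins but preserves lipids poorly, and prolonged exposure can leave membranes permeable to small molecules even when antibodies still can't enter. Calcein is only about 620 daltons, and overnight is a long fixation. To reach three quarters of bath brightness, the dye would have to approach equilibrium with the water inside the cells, which is quite plausible here.

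Could the optics do this instead? Blur and scattered light do flatten the neuropil, whose gaps are mostly below confocal resolution. But a cell body roughly 10 to 15 µm across should remain dark near the slice surface, and surrounding tissue with only about a fifth of its volume filled with dye can't make it that bright. Could the extracellular space have changed? Shrinkage would darken the neuropil and expansion would brighten it, but neither would fill the cell bodies. Poor culture health could, although it would more likely give scattered bright cells among dark ones.

So I think my colleague is right: the likeliest reading is that fixation has let calcein into the cells, and I can't use these images to measure extracellular space. I would image slices live to confirm dark cell bodies, then follow the same slices after roughly 30 minutes, 90 minutes and overnight in fixative. Contrast that disappears with fixation would confirm the cause. For the mapping itself, I would use live slices, or a brief fixation shown to preserve both dye exclusion and geometry.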